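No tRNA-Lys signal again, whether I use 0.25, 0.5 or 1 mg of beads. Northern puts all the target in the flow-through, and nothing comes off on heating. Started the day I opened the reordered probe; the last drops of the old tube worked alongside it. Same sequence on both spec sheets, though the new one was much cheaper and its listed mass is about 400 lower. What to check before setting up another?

The new probe was almost certainly made without its biotin. A standard biotin plus linker adds about 400 Da and accounts for much of the price. An unmodified oligo would still hybridize, but the duplex would stay in the flow-through however many beads you add. The old probe working alongside clears your beads, buffers and RNA.

1. Compare the modification fields on both spec sheets and the order confirmation. The biotin code is easily lost when a sequence is pasted into a reorder. If it is absent, you have your answer and can reorder without further testing.

2. If biotin is listed, send the supplier both sheets and ask for the measured mass of the new lot. They should replace it if the modification was omitted.

3. If the paperwork is ambiguous, incubate about 50 pmol of probe with 0.5 mg of washed streptavidin beads in 50 µL of binding buffer containing 1 M NaCl for 15 minutes. Compare the supernatant A260 with the input, using supernatant from beads alone as the blank. Biotinylated probe should largely disappear, while unmodified probe stays in solution.

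Reorder with biotin on the same end and with the same linker as before, preferably HPLC purified, and check that the quoted mass matches the old sheet. Then return to your original bead amount, keeping the probe below the beads' stated oligo capacity so that free probe doesn't compete with the duplex.

If you can't wait, you can label the oligo you have using terminal transferase and biotin-ddUTP, provided its 3' end is unblocked. Remove the free nucleotide thoroughly, since it also binds streptavidin, and confirm labelling with the depletion test above.

Keep those flow-throughs at -80 °C, because your tRNA is recoverable. The unmodified probe will compete in a second capture, so ethanol precipitate, treat with RNase-free DNase, and phenol extract before adding the replacement. Denaturing gel purification also separates the two.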